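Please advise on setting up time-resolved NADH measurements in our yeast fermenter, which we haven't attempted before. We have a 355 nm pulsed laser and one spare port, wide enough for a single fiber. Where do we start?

Start on the bench with one fiber carrying both excitation and emission, and prove you can see a metabolic change before using the port. I'd use a 400 to 600 micron, 0.22 NA, high-OH silica fiber in a sealed, sterilizable steel fitting. Launch through a dichroic that reflects 355 nm, and detect through a laser-blocking filter and a bandpass around 440 to 480 nm.

Your laser's specifications decide the electronics. Picosecond pulses at megahertz rates suit photon counting, with counts kept below about 1 to 2% of the pulse rate. A kilohertz laser is better paired with a fast photomultiplier and a digitizer of at least 1 GHz bandwidth. For that, start well below a microjoule and average several hundred shots. Free NADH decays in about 0.4 ns and bound NADH in roughly 1 to 4 ns, so pulses several nanoseconds long will struggle to separate them.

Record the instrument response using attenuated scatter with the emission filters removed, then check that fresh 50 micromolar NADH in pH 7.5 to 8 buffer gives about 0.4 ns. Next, add around 20 mM glucose to washed, starved, aerated yeast, and then switch from air to nitrogen. Fluorescence should rise with glucose and as oxygen runs out.

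Background will probably be your main obstacle. Yeast extract and peptone fluoresce strongly, so use defined medium if possible and measure cell-free supernatant throughout each run. The fiber's input end also produces a flash, but 3 m of fiber puts your sample signal about 30 ns behind it. Including that flash shortens the apparent lifetime, so start your analysis window just before the sample's rise and check that a buffer blank is flat inside it.

In the fermenter, keep the tip submerged, away from the sparger and angled to shed bubbles. Exclude room light, enclose the UV beam, and log biomass, oxygen, pH and temperature. Track mean lifetime or phasor position first, and report it as NAD(P)H, since NADPH contributes too. If bubbles or fouling dominate, use a fast recirculating loop with a quartz flow cell, keeping transit to a few seconds so the cells don't exhaust their oxygen.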